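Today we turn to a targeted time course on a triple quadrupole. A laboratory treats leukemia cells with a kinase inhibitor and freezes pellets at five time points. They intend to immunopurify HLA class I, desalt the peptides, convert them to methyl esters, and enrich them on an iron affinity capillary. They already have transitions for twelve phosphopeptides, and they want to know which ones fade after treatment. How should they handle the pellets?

Selective transitions cannot rescue polar peptides that C18 loses, or undo suppression by the detergents and polymers it carries along. Use hydrophilic interaction chromatography (HILIC). Load and wash a polyhydroxyethyl aspartamide tip in 90% acetonitrile with 20 mM ammonium formate, pH 3, then elute with 50% acetonitrile/0.2% acetic acid. Earlier, at lysis, include 100 U/mL Benzonase and 2 mM MgCl₂, because DNA plugs capillaries. Esterify twice, just 15 minutes each, to limit side products. Evidence for phosphopeptide gains is indirect, so try both cleanups with your targets.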